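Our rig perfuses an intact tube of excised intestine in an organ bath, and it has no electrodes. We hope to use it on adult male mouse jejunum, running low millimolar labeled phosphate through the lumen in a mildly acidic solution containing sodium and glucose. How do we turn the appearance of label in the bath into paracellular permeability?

Label reaches your bath by every route through the wall, so its appearance measures total absorption. In this tissue, absorption exceeds reverse flux at 2 mM, and treating it all as paracellular inflates permeability. At 70 mM, the directions are similar.

Before calling your flux paracellular, you would need matching rates with gradient and tracer reversed at 0 mV, a voltage your rig cannot impose. Move matched pieces into clamped Ussing chambers for that check. For the permeability itself, use 70 mM and divide flux per area by donor concentration.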